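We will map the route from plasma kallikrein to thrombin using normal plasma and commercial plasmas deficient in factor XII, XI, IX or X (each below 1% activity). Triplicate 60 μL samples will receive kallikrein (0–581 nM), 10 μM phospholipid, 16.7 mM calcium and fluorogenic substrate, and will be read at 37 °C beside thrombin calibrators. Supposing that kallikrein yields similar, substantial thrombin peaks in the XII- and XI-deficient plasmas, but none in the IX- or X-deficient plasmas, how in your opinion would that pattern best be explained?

I'll follow the signal from the added enzyme onward. Much of the kallikrein will be captured by C1 inhibitor and α2-macroglobulin, and some may cleave the fluorogenic substrate itself. Could that pass for thrombin? It would also happen in the IX- and X-deficient plasmas, which show no peak, so I can dismiss it. Those plasmas also argue against appreciable direct activation of factor X or prothrombin.

Next I wonder whether kallikrein finds residual factor XII, since below 1% is not zero and the cascade amplifies. But XIIa would pass its signal through factor XI, so the XI-deficient plasma should then be markedly weaker or slower. Traces of two different factors would each have to sustain a substantial, similar response. That seems unlikely, particularly if the similarity holds at lower kallikrein doses, where the peaks are not saturated.

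Could something arrive with the kallikrein? Contaminating XIa would bypass both deficiencies, and picomolar amounts can trigger thrombin generation, so this matters if the enzyme is plasma-derived. Nothing here points to contamination, though, and kallikrein is a close relative of XIa with a known ability to cleave factor IX. Preincubating the stock with a selective kallikrein inhibitor would distinguish the two.

My best explanation is that kallikrein activates factor IX directly, without needing XII or XI. The resulting IXa, with VIIIa on the phospholipid, activates X, and Xa with Va converts prothrombin to thrombin. The plasmas locate the entry point at IX, while cleavage of purified IX would confirm that the step is direct.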